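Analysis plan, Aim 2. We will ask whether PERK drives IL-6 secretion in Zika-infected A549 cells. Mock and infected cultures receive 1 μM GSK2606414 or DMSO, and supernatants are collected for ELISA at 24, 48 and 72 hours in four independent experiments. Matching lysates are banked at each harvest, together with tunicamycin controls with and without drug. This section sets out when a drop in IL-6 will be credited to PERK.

These data arise from cells whose stress sensors stay phosphorylated for days, and the drug can affect more than one sensor. Expect it to block PERK throughout and also partly lower phospho-IRE1α at 48 and 72 hours, though not at 24. An early or PERK-only blot would overstate selectivity. Because the supporting evidence is limited, we will measure this ourselves.

Every lysate will be probed for PERK, phospho-IRE1α, total IRE1α and actin. Loss of PERK's slower band will establish inhibition. With R as phospho-IRE1α over total IRE1α, percent inhibition at each harvest is 100 × (1 − R with drug / R with DMSO). We will run paired tests on log R and inspect totals separately. ATF4 and spliced XBP1 cannot substitute, since both fade without drug.

If phospho-IRE1α falls, we will titrate at that harvest and read both sensors, although we do not expect a selective dose. Failing one, we will report both sensors as affected and test the IL-6 result by PERK depletion. Attribution will be strongest where PERK is blocked and IRE1α is unchanged.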